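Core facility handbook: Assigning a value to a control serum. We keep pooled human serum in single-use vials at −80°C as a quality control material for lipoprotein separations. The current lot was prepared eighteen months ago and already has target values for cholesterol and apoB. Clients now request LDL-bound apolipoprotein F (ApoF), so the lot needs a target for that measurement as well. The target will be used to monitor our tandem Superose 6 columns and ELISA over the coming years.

Most people would begin by averaging the ApoF in the LDL fractions over several runs. That target would probably be low and keep falling, because in frozen plasma ApoF gradually migrates from LDL to a 96 kDa peak.

1. Filter at 0.45 µm to protect the columns, inject 250–500 µL, and collect 1 mL fractions.
2. Measure ApoF from before LDL to past albumin, so that released protein is captured. Identify positions by cholesterol and size standards.
3. Total concentration times volume between valleys, because each peak spans several tubes.
4. **Add the LDL and 96 kDa amounts, then divide by the volume injected**, since both began on LDL. Omit the apparently stable 470 kDa HDL-associated pool.
5. Confirm that the three peaks recover about 90% or more of unfractionated ApoF, since losses would lower the target.
6. Mark the target as a provisional reconstruction, because the sparse evidence concerns plasma. Check that fresh serum lacks the 96 kDa peak and that the sum holds steady as the lot ages.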